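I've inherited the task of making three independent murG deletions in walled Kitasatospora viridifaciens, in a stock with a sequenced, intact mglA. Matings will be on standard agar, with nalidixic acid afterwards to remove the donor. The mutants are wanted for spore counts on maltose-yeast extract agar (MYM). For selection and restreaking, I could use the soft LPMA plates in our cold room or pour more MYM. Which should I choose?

The natural worry is that losing murG will simply be lethal, but this stock has mglA to supply a substitute. What needs thought is my urge to use one medium for both building and measuring the strain. It's tidy, but it assumes that wherever a mutant grows well, it can also be obtained. A lineage has to get through its first divisions after the change, and its later vigour doesn't tell me what those require.

MYM is tempting because it avoids the sucrose that induces wall-deficient cells. Yet murG deletions aren't recovered on it, despite growing normally there later. I could spend weeks screening and end up doubting the backup enzyme. LPMA does yield them, though the evidence is qualitative, and I can't say whether osmotic protection, mglA induction or something else is responsible.

So I'll select on LPMA, with its 20% sucrose. I'll transfer the mating mixtures onto it, select at 30°C with 50 µg/mL apramycin, and look after a week, keeping the plates for two. Restreaks stay on LPMA too, since switching before the second crossover would put the actual gene loss back on MYM. I'll test resistant, backbone-sensitive colonies by sensitive PCR for any remaining murG. Clean mutants will go to MYM at once, to limit selection of wall-free variants, and I'll count spores about seven days later.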